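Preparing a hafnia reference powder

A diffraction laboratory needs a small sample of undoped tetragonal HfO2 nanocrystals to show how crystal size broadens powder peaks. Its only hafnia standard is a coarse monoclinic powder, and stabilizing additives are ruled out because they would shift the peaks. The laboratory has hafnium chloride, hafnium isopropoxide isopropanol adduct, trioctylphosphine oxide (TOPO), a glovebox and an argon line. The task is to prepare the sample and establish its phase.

Most people would first combine everything in warm TOPO and heat it gradually to 340 °C. That gives monoclinic rods. To obtain tetragonal dots, add the precursors only after the solvent is fully hot. Nucleation probably begins during a ramp, between 200 and 340 °C, where growth along one axis is favored. Skipping that window gives small, rounded crystals whose surface energy is thought to stabilize the tetragonal phase.

1. In the glovebox, mix 2 mmol of HfCl4 (0.64 g) with 2 mmol of the isopropoxide adduct (0.95 g). Seal the dry mixture in a glass transfer vessel that fits the flask.
2. Heat 10 g of degassed TOPO alone under argon in a 100 mL three-neck flask to 340 °C. Choose 390 °C for slightly smaller particles of the same phase. Do not substitute triphenylphosphine oxide, which gives monoclinic prisms either way.
3. Stir vigorously and tip in all the powder at once against an argon counterflow. Use a shield and vent into the hood, because flammable and corrosive vapors can evolve quickly.
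4. Hold at temperature. Two hours is a starting point borrowed from the ramped synthesis, so refine it with aliquots.
5. Cool to about 80 °C and wash with acetone.
6. Check the phase by X-ray or wide-area electron diffraction, and measure a few hundred particles by TEM. Keep the dose low, since high-resolution imaging can turn the dots monoclinic.

Expect particles about 3 to 4 nm across, with an aspect ratio near 1.3. Slightly exceeding the predicted 3.6 nm stability limit is no sign of failure. A ratio of 2 or more suggests monoclinic growth, so check the temperature during addition.

The reference label should state that tetragonal and cubic hafnia are hard to distinguish at this size. Recheck the phase if the powder is later annealed or stripped of ligands.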